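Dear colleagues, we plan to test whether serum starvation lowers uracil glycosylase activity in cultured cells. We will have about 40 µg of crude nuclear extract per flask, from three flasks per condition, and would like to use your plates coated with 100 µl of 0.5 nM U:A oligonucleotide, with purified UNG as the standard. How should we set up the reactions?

Thanks for the details. You will be reading an unfractionated mixture against a pure calibrator. Anything in such a mixture that hinders the reaction lowers the samples' readings while leaving the calibration perfect. Parasite testing suffers from this: inhibitors extracted along with DNA from cat faeces delay PCR, so infected animals can test negative.

Your extracts bring DNA-binding proteins, which probably cover the little substrate that each well holds. In plain buffer, expect weak excision that declines above roughly 0.5 µg of extract. Fed and starved cells could both look inactive, hiding any difference.

Please put 1 µg/ml herring sperm DNA into all reactions, including the UNG standards, with 100 mM NaCl. It offers those proteins somewhere else to bind and doesn't inhibit the purified enzyme. Run twofold dilutions from 4 µg of extract downward. Activity should now track protein, and you can compare conditions across the loads where it does.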